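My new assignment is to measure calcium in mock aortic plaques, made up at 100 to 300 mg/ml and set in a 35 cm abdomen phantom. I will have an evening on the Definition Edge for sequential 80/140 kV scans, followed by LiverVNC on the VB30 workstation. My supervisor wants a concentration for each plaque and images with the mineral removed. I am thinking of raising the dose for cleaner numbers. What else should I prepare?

Extra dose will only reduce noise, and my larger problem is a bias. LiverVNC has its iodine beam-hardening correction on by default. In a phantom this wide, it will leave mineral visible after subtraction and give me only about four fifths of the true concentration.

Could I just type in an abdominal calcium ratio? No, because the software would assume it came from a head and adjust for size a second time. I need the correction off as well as the right ratio.

So I will bring 50, 100 and 300 mg/ml standards and scan them first, in the same phantom with the plaque protocol. With 140 kV HU on the horizontal axis and 80 kV HU on the vertical, the fitted slope is my ratio. It should land near 1.57.

I also want a blank of the plaques' base material. I will read it in the ordinary mixed image, since decomposition could distort the blank too, and check the plaques' virtual non-calcium values against it. My reported concentrations will come from the run with the correction off and my own slope entered.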